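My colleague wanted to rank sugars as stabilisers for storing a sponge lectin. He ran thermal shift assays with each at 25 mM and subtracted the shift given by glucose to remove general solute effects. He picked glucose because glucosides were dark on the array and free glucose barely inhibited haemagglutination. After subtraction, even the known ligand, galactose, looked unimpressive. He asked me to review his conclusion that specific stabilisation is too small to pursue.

Arrays detect sites that tolerate a tether, and haemagglutination inhibition detects sites that hold red cells. Neither sees a separate pocket enclosing a free sugar's anomeric hydroxyl. Glucose could therefore bind this lectin as tightly as galactose does. If so, subtracting its shift would be expected to remove real stabilisation from every result. How frequently this happens is unknown, but his conclusion depends on excluding it.

I recommend measuring glucose binding by isothermal titration calorimetry before interpreting the corrected shifts. He should include galactose and several replacement controls, all in matched buffer. About 50 µM lectin with twenty 2 µL injections of 20–50 mM sugar is a reasonable start. He should subtract the heats of injection into buffer and adjust concentrations to end severalfold above the dissociation constant, Kd. Where n[protein]/Kd is under about 1, he should fix the stoichiometry n at several plausible values and make sure Kd is insensitive to the choice. A flat trace needs a second temperature, because binding may be nearly heatless at the first.

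Next he should express each sugar's half-inhibitory concentration and Kd relative to galactose. Agreement within a few fold fits shared sites, whereas a much larger inhibition ratio points to separate ones. A structure, or binding that persists with saturating galactose in cell and syringe, would support that reading.

The control should then be chosen by occupancy, which here is 25/(Kd + 25) with Kd in mM. Even a Kd of 100 mM means a fifth of the sites are filled. He can recalculate the shifts once he has a control that leaves the protein largely unoccupied.

If no calorimeter is available, he should compare concentration series of several dissimilar sugars against buffer alone before subtracting anything. For now, I would keep all the candidate stabilisers.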